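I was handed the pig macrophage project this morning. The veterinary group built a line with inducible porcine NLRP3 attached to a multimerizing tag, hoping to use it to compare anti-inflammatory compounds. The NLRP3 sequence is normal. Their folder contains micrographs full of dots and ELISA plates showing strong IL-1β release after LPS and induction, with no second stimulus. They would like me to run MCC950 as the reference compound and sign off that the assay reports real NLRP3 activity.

What would I conclude if MCC950 did nothing? I would be tempted to fail the assay, and that could be wrong. The drug keeps the NACHT domain shut, and a tag that packs NLRP3 into active clusters may loosen it. Then a normal sequence would not ensure sensitivity, and having the drug waiting before the protein appears would not help. That idea comes from pharmacology on a few mouse fusions, so I have to find out whether it holds in pig cells.

I'll begin by repeating the imaging and ELISA with and without nigericin. If the construct really needs a trigger, I expect sensitivity. If the dots and spontaneous release hold up, I need other ways to interrogate NACHT.

That makes the wider drug panel my priority. Next to MCC950 at 0.1–10 µM, I'll run two covalent compounds, oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM. I'll add CY-09 at 1.5–6 µM for its reported ATP-site action, and the indirect inhibitor G5 at 0.3–1.25 µM. Everything goes on half an hour before LPS and inducer, and I'll take the medium about 11 hours later. Each value becomes 100 × treated/vehicle for that construct.

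I also need proof that MCC950 works in these cells. Wild type plus nigericin covers ordinary activation, and the porcine equivalent of R258W, if it proves active, covers the trigger-free schedule. A trimerized pyrin domain will expose doses that disturb priming, survival or downstream signaling, and I'll drop those. Finally, I'll request a Walker A version of the fusion to see whether it needs ATP binding.

If that version is inactive and the other compounds suppress the original, I can sign off on NACHT dependence even with a flat MCC950 curve, and recommend another reference drug. If release survives everything, including the mutation, the tag is probably just pulling pyrin domains together.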